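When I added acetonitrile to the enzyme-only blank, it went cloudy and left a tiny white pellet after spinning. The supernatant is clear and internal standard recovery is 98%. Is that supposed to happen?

Yes, that's expected. The enzyme is a protein, and acetonitrile precipitates it, so even a blank with no sample gives some cloudiness and a small white pellet. Buffer salts, especially phosphate, can come down too. A clear supernatant and 98% internal standard recovery give you no reason to change anything.

Draw off the supernatant without disturbing the pellet and carry on, using the same acetonitrile ratio and spin as for your samples. If more haze appears once the vials are chilled, spin again before injecting.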